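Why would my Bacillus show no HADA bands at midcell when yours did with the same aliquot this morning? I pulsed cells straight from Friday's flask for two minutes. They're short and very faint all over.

Your cells are most likely in stationary phase. Short, faint cells are just what you'd expect from Friday's flask. HADA marks where wall is being built, and starved cells make very few septa, so two minutes labels almost nothing. The aliquot worked this morning, so the dye is unlikely to be the problem.

Dilute at least 1:100 into fresh, warm medium and shake at 37 °C to an OD600 of about 0.3. Allow three hours or so, as old cultures can lag. They're ready when you see longer rods, often in pairs or chains. If the flask is mostly bright spores or debris, start from a fresh colony instead.

Pulse with about 0.5 mM HADA for two minutes in warm medium, keeping the cells aerated, since Bacillus quickly suffers without oxygen. Then wash two or three times in cold PBS and image promptly, or stop the pulse with ice-cold 70% ethanol before washing. Focus in phase contrast, because HADA bleaches quickly.

Label a second tube for 20 to 30 minutes alongside. If only that one is bright, lengthen your pulse to five minutes. If both are faint despite good growth, check the dye dilution, DAPI filter set and exposure.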